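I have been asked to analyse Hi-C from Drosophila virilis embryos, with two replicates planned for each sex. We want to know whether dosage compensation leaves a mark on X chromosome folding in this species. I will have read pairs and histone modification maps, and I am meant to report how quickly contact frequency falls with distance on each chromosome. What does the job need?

My first instinct is to equalise depth and call any remaining sex difference compensation. But these flies pair their homologs in somatic cells, and the male X has no partner, however many reads I discard. In late melanogaster embryos its log-log slope is about 0.1 less negative than that of the autosomes. That isn't established for virilis, so I'll run a check.

I'll downsample raw reads to equal coverage, then balance each chromosome separately, omitting the first two diagonals. With 25 kb bins, I'll take the median signal P at each separation s and fit log P = a + b log s over 50–375 kb. Above all, I need separate fits for active and inactive chromatin, each comparing the male X with the autosomes and the female X.

If neither state differs beyond replicate variation, I'll carry on with the ordinary analysis. If only active chromatin moves, I'll look into activity first. If both move, I'll keep pairing as a candidate and propose altering it or compensation alone before we name a cause.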